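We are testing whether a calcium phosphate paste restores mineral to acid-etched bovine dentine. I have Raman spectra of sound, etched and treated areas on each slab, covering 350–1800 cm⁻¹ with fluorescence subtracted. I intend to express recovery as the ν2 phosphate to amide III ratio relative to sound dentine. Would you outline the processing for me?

A dentine spectrum is the sum of scattering from apatite and from a collagen-rich matrix. Etching strips the apatite but leaves the matrix, whose shoulder around 393 cm⁻¹ merges with ν2. A simple integral therefore credits etched dentine with mineral it has lost, and a baseline resting on the shoulder (380–410 cm⁻¹) oversubtracts.

First, level the spectra using points near 370–378 and 495–505 cm⁻¹, staying clear of another organic band at 520–545 cm⁻¹.

Next, describe 375–500 cm⁻¹ of the pooled mean with five non-negative Gaussians: a matrix peak kept within 388–397 cm⁻¹, and phosphate peaks starting at 420, 430, 450 and 460 cm⁻¹. Restrict phosphate broadening so the shoulder goes to the matrix peak. Carry these shapes, almost unchanged, into each spectrum's fit.

Finally, total 1.0645 × height × full width at half maximum for the phosphate peaks alone, and form your ratios.

The approach has only limited backing, from bone, so verify the shoulder's shape on EDTA-demineralised dentine. Record the ν1 phosphate width too, since new deposits may differ in crystallinity, and less crystalline apatite gives relatively more ν2 area.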